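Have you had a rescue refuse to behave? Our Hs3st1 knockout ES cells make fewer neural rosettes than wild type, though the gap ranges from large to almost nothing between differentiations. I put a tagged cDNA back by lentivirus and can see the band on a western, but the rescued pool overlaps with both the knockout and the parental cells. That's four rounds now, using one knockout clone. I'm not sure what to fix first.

I'd fix the differentiation assay first, then add independent clones. With a gap that sometimes nearly vanishes, even a perfect rescue could overlap both controls. And with one knockout clone, you don't yet know that the phenotype belongs to Hs3st1.

Starting density and cell state are the usual sources of variation. Use passage-matched, mycoplasma-free cultures, the same lots of supplements and coating, and counted single cells. For mouse monolayers in N2B27, try 0.5, 1 and 1.5 × 10⁴ cells per cm² with parental and knockout, then settle on the density where parental performs most consistently. Score blind on two or three fixed days, using ZO-1 lumens per area and the Sox1-positive fraction, since a delay can look like a variable deficit. Run all lines together and compare within each differentiation, counting each round as one replicate.

The next concern is a clonal artifact. Compare two or three knockouts, preferably from a second guide, with wild-type clones that went through the same procedure. Check the karyotype of your current clone as well. If only that clone is impaired, stop trying to rescue it.

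The rescue itself could also be incomplete. Lentiviral expression is often patchy and silences during ES differentiation, and a western band can come from a minority of cells. The tag could also impair activity, or block secretory targeting if it precedes the signal peptide. Your quickest check, worth doing this week, is flow with labeled antithrombin on all three lines, before differentiation and at the rosette stage, with a heparinase control. Provided parental and knockout separate, a split rescue population suggests mosaic expression, fading signal suggests silencing, and no recovery despite a visible tag suggests inactive enzyme. For any of these, try untagged cDNA under CAG in piggyBac, sort for parental-level staining, and include an empty-vector control.

If independent knockouts agree but the cDNA still won't rescue, repair the endogenous allele, which restores normal dose and timing.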